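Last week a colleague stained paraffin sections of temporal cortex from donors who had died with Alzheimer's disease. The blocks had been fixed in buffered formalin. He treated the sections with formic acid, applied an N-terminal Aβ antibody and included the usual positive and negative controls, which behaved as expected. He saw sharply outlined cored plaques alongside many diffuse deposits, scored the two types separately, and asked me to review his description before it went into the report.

Most people would score these shapes as they appear, and here that is right. The time to hesitate is with APP knock-in mouse brain, where paraformaldehyde followed by formic acid can make plaques look diffuse and blur or erase Aβ38 staining. That tissue calls for Bouin's or Davidson's fluid and a comparison of fixatives. His sections are human, however, and human plaques tolerate routine fixation and formic acid. Diffuse deposits are also a normal finding in Alzheimer's cortex. He should keep his protocol and submit the scores as they stand.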